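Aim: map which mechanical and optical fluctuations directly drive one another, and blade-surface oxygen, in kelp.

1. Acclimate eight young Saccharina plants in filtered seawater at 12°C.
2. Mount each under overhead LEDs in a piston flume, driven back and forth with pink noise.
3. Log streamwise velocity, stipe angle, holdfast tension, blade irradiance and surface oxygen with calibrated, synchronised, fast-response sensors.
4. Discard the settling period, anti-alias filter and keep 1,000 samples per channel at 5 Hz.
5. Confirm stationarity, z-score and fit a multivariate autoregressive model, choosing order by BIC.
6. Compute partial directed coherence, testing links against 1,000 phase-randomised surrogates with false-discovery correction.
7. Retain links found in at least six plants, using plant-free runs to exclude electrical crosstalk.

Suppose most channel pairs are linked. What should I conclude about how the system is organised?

Partial directed coherence responds to whether one channel's past improves a linear prediction of another, given the remaining channels. I therefore need to picture what it would show if the kelp were really a sparse chain, with flow setting posture and tension, posture setting light, and light and flow setting oxygen.

Those steps are strongly nonlinear in reversing flow. Drag grows roughly with speed squared until the blade streamlines, and tension rises on both strokes. Stipe angle saturates, while overhead irradiance can fall whichever way the plant leans. Oxygen depends on saturating photosynthesis and on boundary-layer thinning, which follows speed largely regardless of direction. A linear model of signed velocity cannot capture these rectified responses. Tension could then predict irradiance or oxygen merely because it stands in for speed, even with velocity included. My sparse chain could thus produce many false arrows while losing real ones, though results differ between labs on how much nonlinearity inflates such networks.

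Would the safeguards catch that? Independently phase-randomised surrogates destroy coupling between channels, so beating them does not show that a link is direct. Shared randomisation would preserve the linear relationships being tested and would not repair the model either. Agreement across six plants offers little protection because all share the same physics. Stationarity, z-scoring and BIC do not establish linearity. I am less worried about electrical crosstalk and clock offsets, given the plant-free runs and synchronised sensors, and 1,000 samples is workable for a modest model order.

I would conclude only that these fluctuations are statistically interdependent. I am fairly sure the risk of false direct links is too high to call the system densely connected, although it might be. Before interpreting any arrows, I would pass a simulated sparse, nonlinear kelp model, driven by your recorded velocity, through the identical analysis to see whether it also looks dense. I would then reanalyse with a nonlinear conditional model, including speed and saturating terms, that can recover that known structure.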